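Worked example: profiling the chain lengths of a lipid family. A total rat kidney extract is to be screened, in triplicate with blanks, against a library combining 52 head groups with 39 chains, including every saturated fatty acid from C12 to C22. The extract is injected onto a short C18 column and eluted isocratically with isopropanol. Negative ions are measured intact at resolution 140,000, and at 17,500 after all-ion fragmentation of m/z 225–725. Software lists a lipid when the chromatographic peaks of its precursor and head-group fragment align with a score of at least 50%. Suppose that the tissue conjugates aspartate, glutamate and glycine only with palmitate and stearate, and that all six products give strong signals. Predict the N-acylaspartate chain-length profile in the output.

All-ion fragmentation links a fragment to its precursor only through shared elution. Isopropanol barely retains these lipids on a short C18 column, so all six emerge together, and the aspartate fragment (m/z 132.03) aligns with every precursor.

Accurate mass excludes the glycine conjugates. However, glutamate is aspartate plus CH2, so palmitoylglutamate has exactly the formula of C17 acylaspartate, and stearoylglutamate that of C19 acylaspartate. No resolving power separates these isomers, and neither blanks nor replicates expose the error.

The output will therefore show **C16, C17, C18 and C19 N-acylaspartates**, with both odd-chain entries false. Recovering the true profile requires a gradient that separates the isomers, checked with standards.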